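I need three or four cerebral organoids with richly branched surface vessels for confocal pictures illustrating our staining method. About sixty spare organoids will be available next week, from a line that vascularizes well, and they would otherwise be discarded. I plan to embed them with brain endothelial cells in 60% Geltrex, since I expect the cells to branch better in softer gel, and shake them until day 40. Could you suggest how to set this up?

Your choice of 60% suits this job. Soft gel causes trouble when most of a batch has to reach the endpoint, because 60% droplets break easily during collection and shaking. For that kind of work, 80% is the sensible start, and it gives surface networks on organoids even though endothelial cells alone barely connect in it.

You have sixty organoids and need four. Some will come through, losing the others costs you little, and 60% generally gives the more branched networks you want to photograph.

On day 8, make each droplet from 15 µL of cold Geltrex and 10 µL of cold suspension holding 50,000 endothelial cells. Add the organoid and allow 30 minutes at 37°C for setting. Transfer gently into seven parts organoid medium to one part endothelial medium, with 50 ng/mL VEGF. Begin shaking at about 85 rpm on day 11. On day 40, stain the survivors for CD31, pick the best, and describe them as selected examples in the legend. Embed all the spares at 60%.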